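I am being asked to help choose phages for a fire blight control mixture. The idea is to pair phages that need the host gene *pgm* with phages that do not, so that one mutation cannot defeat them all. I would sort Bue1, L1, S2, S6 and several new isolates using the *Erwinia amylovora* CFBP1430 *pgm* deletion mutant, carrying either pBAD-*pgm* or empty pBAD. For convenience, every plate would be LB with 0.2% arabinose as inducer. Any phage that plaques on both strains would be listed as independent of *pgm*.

I need the empty-vector mutant on plates without arabinose as well. On LB, 0.2% arabinose restores infection of this mutant by Bue1, L1 and S2 with no gene present, although it does not rescue S6. The proposed rule would list those three as independent. I could then pair one with S6 and end up with two phages that both fail on the same mutant when the sugar is absent.

Comparing only induced and uninduced complemented cells would not sort this out, since I would be changing sugar and gene expression together. The wild type is no help with that because it is sensitive either way.

1. I will pour lawns of the empty-vector mutant, the complemented mutant and the wild type, each with and without arabinose, holding the stock, dose and medium constant.
2. I will spot dilutions of every candidate and count plaques. I cannot infer the new isolates' responses from those of the named phages.
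3. If the empty vector stays resistant with arabinose while the complemented strain becomes sensitive, I will credit *pgm*. I will also accept uninduced rescue where the empty vector gives none.
4. If arabinose alone brings plaques back, I will divide the induced complemented titer by the induced empty-vector titer and credit the gene only with the gain.
5. If there is no gain, I will treat that comparison as uninformative. I will list a phage as independent on LB only if it plates well on the empty-vector mutant without arabinose.

My supervisor asks, "How much can we trust those extra plates, and what if they leave some phages unresolved?"

They show directly which phages the sugar rescues on LB, but they do not remove that rescue, so it can still hide the gene's contribution. For those phages I would first try a native promoter or a non-sugar inducer, with no promise that the new construct will complement. I will run the full set now and keep every unresolved phage out of the mixture's *pgm*-independent slot.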